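A malaria researcher might assume that the protein making infected blood cells clump must be absent from parasites that do not clump. Yet those parasites can weakly transcribe the true culprit, while an exclusive variant is a bystander, possibly displayed beside it. A rule describing the ideal candidate can eliminate the real one.

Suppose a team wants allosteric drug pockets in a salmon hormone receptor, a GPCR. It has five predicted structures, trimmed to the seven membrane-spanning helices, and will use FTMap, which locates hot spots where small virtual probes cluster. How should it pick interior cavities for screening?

Here too, candidates face judgement before any functional test, when an idealised standard can silently remove unusual ones. The counterpart of exclusivity is the customary demand for 16 probe clusters, which could make this receptor look barren.

That number, established for soluble proteins, fails for GPCR allosteric pockets. Even those inside the bundle can bind potent compounds with 7 to 13 clusters.

The team should keep pockets ranked in any model's top three by FTMap or its companion FTSite, adding adjacent hot spots together before rejecting a cavity. Because the evidence comes mostly from crystals with modulators bound, it should first check that this procedure finds known sites in predicted structures of related receptors.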